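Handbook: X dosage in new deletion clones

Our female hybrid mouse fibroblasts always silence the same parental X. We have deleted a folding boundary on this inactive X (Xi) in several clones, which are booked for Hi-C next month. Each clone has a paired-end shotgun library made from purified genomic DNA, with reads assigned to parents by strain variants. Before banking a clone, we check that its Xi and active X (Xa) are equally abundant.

Shotgun reads from genomic DNA track DNA abundance regardless of folding. In Hi-C, within-chromosome contacts can inflate the Xi, so only interchromosomal pairs should be counted. These libraries contain no contact pairs, so ordinary coverage is appropriate.

1. Count all deduplicated, confidently mapped, allele-assigned fragments, since each samples the DNA present.
2. Divide the Xi/Xa count ratio by the matching parental ratio on balanced autosomes to correct mapping bias.
3. Accept values near 1 as equal abundance, using the autosomal spread to judge noise.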